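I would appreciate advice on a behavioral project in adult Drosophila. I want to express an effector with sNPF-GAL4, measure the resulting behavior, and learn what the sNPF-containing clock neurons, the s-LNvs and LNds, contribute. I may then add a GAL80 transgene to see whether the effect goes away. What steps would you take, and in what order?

Start by counting the clock cells your stock labels. Peptide maps predict about four s-LNvs and two LNds per hemisphere, but at least one sNPF-GAL4 line rarely labels either type, even with a strong, antibody-stained reporter. Coverage by other sNPF drivers has yet to be established, so expect few cells until you have looked.

1. Cross your driver to 40xUAS-mCD8::GFP and collect adults of the sex you will test.
2. Fix about five brains at zeitgeber time 20, eight hours after lights-off in a 12:12 cycle. Stain for GFP, PDF and Timeless.
3. Look for bright mushroom bodies, which confirm the cross and the GFP stain.
4. Identify s-LNvs by PDF and LNds by Timeless, and only then score GFP within them.
5. If you see about four and two per hemisphere, confirm with your actual effector and proceed. If labeling is rare, plan from your counts, and if it is near zero, try validating another driver first. An unlabeled cell might or might not hold a working dose of effector, so you cannot count it as either manipulated or spared.
6. Test any repressor against a driver that reliably labels the target, such as PDF-GAL80 against PDF-GAL4. A sparse pattern offers almost no signal to remove. Loss of the reliable labeling shows that the repressor works in those cells, although its action on sNPF-GAL4 is still inferred.
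7. Interpret the behavior with the whole pattern in mind. The driver reaches many other neurons, and CRY-GAL80 could act in some of them, so a change with that repressor does not isolate clock cells.

Do the staining before the behavioral crosses. Describe any phenotype as an effect of sNPF-GAL4 neurons, and name the s-LNvs or LNds only once independent evidence, such as the same result with a validated clock driver, supports it.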